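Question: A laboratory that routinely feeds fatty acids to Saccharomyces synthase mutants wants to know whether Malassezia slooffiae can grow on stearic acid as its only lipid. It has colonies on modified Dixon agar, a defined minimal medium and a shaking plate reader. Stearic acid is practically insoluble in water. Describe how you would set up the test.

Model answer: An insoluble nutrient needs a dispersing agent, and the temptation is to use whichever is familiar. Such agents don't always transfer between organisms, so an empty well may reflect the agent and say nothing about metabolism.

This laboratory would probably reach for Brij-58. In starved M. furfur and M. pachydermatis, for reasons unknown, it gives no growth on fatty acids that work well in Tergitol NP-40. M. slooffiae may behave likewise, and be wrongly scored as unable to use stearate.

I would therefore choose the carrier first. Suspend colonies in water and starve for three days, since carried-over lipid could mimic weak growth, and confirm survival in Dixon medium. Compare the two detergents at 1%, with and without 1 mM palmitic acid, using cell-free blanks and microscopy to discount aggregates. Then test stearic acid in a carrier that gives growth only when lipid is added, most likely Tergitol.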